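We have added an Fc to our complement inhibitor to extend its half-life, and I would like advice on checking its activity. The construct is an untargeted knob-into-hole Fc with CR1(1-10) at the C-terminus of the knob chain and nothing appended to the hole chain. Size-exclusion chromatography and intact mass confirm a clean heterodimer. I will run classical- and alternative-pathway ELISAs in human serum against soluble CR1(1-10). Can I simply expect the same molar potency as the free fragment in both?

Yes, equal molar potency is the right starting expectation in both assays.

Separate expectations become necessary when one molecule carries two CR1(1-10) units. Such fusions can beat the monomer roughly 6- to 12-fold in the alternative pathway, probably by bridging neighboring C3b molecules, while gaining only about twofold in the classical pathway. Your heterodimer carries one unit, so there is no tethered partner to supply that gain.

Convert concentrations using each protein's intact molecular mass. Titrate the fusion beside the free fragment on each plate, keep serum dilution identical, and cover both plateaus. Include Fc alone, which should not inhibit. Then divide the fragment's IC50 by the fusion's IC50 and look for a value near 1 in each pathway, judged against your variation between independent runs.

A consistently lower ratio would prompt a check of concentration, inactivation or hindrance by the Fc. A much higher one would prompt a check of the reference, concentration and aggregation. An alternative-pathway ratio near 1 is a healthy result for this design.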